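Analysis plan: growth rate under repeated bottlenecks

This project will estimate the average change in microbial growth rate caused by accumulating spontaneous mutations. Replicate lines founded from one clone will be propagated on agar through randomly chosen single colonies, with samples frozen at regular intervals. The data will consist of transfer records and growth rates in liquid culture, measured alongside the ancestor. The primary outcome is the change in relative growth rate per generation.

The primary estimate will use only lines propagated from fully mixed colonies. At every transfer, staff will collect the complete colony at a fixed age, vortex it in sterile phosphate-buffered saline until no clumps remain, and promptly replate the suspension.

Random colony choice alone is insufficient, because habitually touching one region is itself selection. Centers yield slower, more stress-tolerant lines and inflate the apparent decline, while edges shrink it.

Because the magnitude in our system is unknown, any regionally picked lines will be reported separately, with the region named and their stress survival compared with the ancestor's.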